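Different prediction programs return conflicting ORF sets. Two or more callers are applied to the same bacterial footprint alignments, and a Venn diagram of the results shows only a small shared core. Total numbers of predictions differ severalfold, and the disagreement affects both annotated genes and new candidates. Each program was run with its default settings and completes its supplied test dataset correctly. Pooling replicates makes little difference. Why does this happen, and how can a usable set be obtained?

Most likely the programs define and filter ORFs differently. Defaults vary in start codons, minimum length, coverage and whether nested starts are reported separately, so an exact-coordinate comparison can count one gene as several disagreements. Their evidence also differs: eukaryotic callers often depend on triplet periodicity, which is usually weak in bacterial MNase data, while trained models may transfer poorly between species. Since pooling changes little, depth is a less likely explanation.

First group calls by contig, strand and stop position, checking whether coordinates include the stop codon. Also require matching calls to cover about 70% or more of each other, since some callers, notably Ribo-TISH, often report short fragments inside bacterial genes, and these can share the gene's stop. Apply the same length and coverage filters, then redraw the overlap. If it jumps, the conflict was largely bookkeeping. Otherwise, test each caller on well-expressed annotated genes at 1%, 70% and 90% reciprocal overlap, where a steep drop suggests truncated calls, and plot reading frame by footprint length. Recalibrate offsets if there is periodicity, and drop callers that require it if there is none.

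For a usable set, take the best performer at 70% overlap as your primary caller, with DeepRibo and REPARATION being sensible candidates. Choose its cutoff by balancing recovery of expressed genes against calls in noncoding RNAs. Treat support from a second program as a higher confidence tier, since a strict intersection inherits every tool's blind spots.

Inspect novel candidates in a browser and require them in separate replicates. If starts or overlapping ORFs remain ambiguous, initiation profiling with retapamulin or Onc112 is the most useful next experiment.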